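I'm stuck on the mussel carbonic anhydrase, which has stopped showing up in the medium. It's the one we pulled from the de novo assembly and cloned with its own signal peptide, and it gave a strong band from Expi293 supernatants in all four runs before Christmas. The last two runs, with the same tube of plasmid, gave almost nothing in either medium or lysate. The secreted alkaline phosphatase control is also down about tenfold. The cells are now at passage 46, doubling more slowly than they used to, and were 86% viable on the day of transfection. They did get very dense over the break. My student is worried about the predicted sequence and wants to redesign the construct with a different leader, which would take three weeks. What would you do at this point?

Thaw a fresh vial of cells and hold off on the redesign. The construct worked four times, and a faulty leader can't explain a tenfold drop in your alkaline phosphatase control. Overgrowth, high passage, slow doubling and 86% viability all point to a culture that no longer transfects or expresses well.

1. Test the old culture for mycoplasma today, and keep it away from the new cells. Infection could give the same picture. If it is positive, discard the culture and opened medium, and clean the incubator and hood.

2. Thaw an early-passage vial into fresh medium and allow at least three passages. Split at 3 to 5 million cells per mL, and wait for at least 95% viability and a doubling time near 24 hours.

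3. While they recover, check that nothing drifted over the break. You want 37°C, 8% CO2, good humidity and about 125 rpm on a 19 mm orbit.

4. Transfect 25 to 30 mL cultures at 3 million cells per mL with 1 µg of DNA per mL, running the carbonic anhydrase and control side by side. With ExpiFectamine, add the enhancers at 18 to 22 hours. Read the control at 48 to 72 hours for an early answer, and blot medium and lysate at your usual harvest.

I expect both to recover, and you should know in about two weeks. If both stay low in healthy cells, try new transfection reagent and another lot of medium, especially if the reagent could have frozen or been left out. If only the control recovers, check the plasmid's concentration and integrity, then make a fresh, sequence-verified prep.

Borrowing healthy, mycoplasma-tested Expi293 cells from a neighbour could settle it this week. Your student's time would be well spent banking ten or more early vials, so that you can replace the culture by about passage 30 or after any serious overgrowth.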